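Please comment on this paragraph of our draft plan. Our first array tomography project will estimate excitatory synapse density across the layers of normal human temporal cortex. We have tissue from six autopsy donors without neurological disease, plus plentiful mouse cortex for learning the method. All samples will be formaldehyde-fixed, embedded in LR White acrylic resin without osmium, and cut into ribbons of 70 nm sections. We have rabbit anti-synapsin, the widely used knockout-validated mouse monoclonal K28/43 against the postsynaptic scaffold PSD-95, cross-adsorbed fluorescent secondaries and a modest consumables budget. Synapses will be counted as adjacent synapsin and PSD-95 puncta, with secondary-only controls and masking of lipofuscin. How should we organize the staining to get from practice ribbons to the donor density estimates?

The economical route would be to perfect the staining on mouse ribbons, lock the protocol and then run the donors. That works if good K28/43 staining in mouse predicts good staining in human autopsy tissue in LR White, so it is worth asking how it might not.

A species difference in the target seems unlikely, since PSD-95 is highly conserved. Lipofuscin and stray secondary binding are covered by your controls. Epitope availability is harder to dismiss. Antibodies mostly reach the surface of a resin section, and PSD-95 sits in a dense protein mesh. Postmortem delay and immersion fixation, followed by dehydration and embedding, could leave much less recognizable epitope than in promptly fixed mouse. Knockout validation establishes specificity, but does not establish sensitivity in your preparation.

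Would you notice? Complete failure would be obvious, although you might already have embedded everything and spent the budget. Partial failure could leave bright synapsin, clean secondary-only controls and a few convincing pairs. Because counting requires both markers, every missed PSD-95 punctum becomes a missing synapse. Small synapses would probably disappear first, which could distort the laminar profile too.

The antibody's wide use is some reassurance, and I cannot say it will fail. However, weak human labeling is a substantial risk, and no amount of mouse optimization tests it.

I would therefore use mouse only to learn ribbon cutting and get a basic stain working. Then embed one small piece from a donor with typical postmortem delay and fixation, and stain it beside mouse on the same coverslip. On neighboring human sections, pair synapsin with a small aliquot of an antibody against a different PSD-95 epitope. Compare how often puncta persist through consecutive sections and what fraction of synapsin puncta have partners, which should be most in cortex.

If K28/43 works only in mouse, switch to the alternative, or revisit processing if both fail. Embed the remaining tissue, buy antibody in quantity and stain all six donors together only once the protocol has passed on human ribbons.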